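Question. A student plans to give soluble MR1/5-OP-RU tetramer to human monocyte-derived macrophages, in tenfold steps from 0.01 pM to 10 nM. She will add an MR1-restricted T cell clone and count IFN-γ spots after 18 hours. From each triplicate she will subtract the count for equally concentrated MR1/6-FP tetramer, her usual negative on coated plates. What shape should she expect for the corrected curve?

Model answer. The reference wells receive an intervention of their own, and nothing untreated is available for comparison. When a reference has already moved in the direction of the treatment, the gap between them shows only part of the effect. A fungal strain with a gene under a repressible promoter illustrates this: it can be partly defective before any repressor is added, so switching the gene off understates its role.

Here the reference is 6-FP tetramer, now offered to cells that can ingest it. If it stays quiet, the corrected curve should rise towards a plateau. If it stimulates, the curve could droop, and she might wrongly infer that excess antigen inhibits the clone.

With dendritic cells, high concentrations of MR1/6-FP can activate a clone that ignores the same reagent on a plate. This is unexplained and rests on a single clone, so with macrophages it is only a suspicion. To settle it, she should add wells of macrophages and T cells without tetramer, use those as background, and draw both curves separately. She should report any dose at which 6-FP leaves background, and work below it, where 5-OP-RU is clearly active but unsaturated.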